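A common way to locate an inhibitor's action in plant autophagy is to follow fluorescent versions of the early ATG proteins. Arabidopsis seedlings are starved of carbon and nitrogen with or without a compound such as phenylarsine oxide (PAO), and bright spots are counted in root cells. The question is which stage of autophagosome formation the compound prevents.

A lower count should be recorded simply as fewer puncta until matching tissue has been fractionated. In starved roots given PAO, tagged ATG5, ATG4a and ATG18a appear cytosolic, but each retains a pool in the crude membrane pellet.

Clear the lysate twice (1,600 × g, 15 minutes), then sediment membranes (137,000 × g, 20 minutes). Probe lysate, supernatant and pellet for the reporter, the membrane marker PIP2;7 and the soluble marker UGPase. Include unstarved tissue with and without drug, and add 1% Triton X-100 to half of each lysate before the fast spin. Accept a retained pool as membrane-associated only if it depends on starvation and is solubilized along with PIP2;7.

Assess ATG8 lipidation separately, about 30 minutes into starvation, by running pellets on a 13% gel containing 6 M urea beside an atg5 null sample.

When puncta and pellet signal decrease together at constant total protein, conclude that recruitment or retention is defective. When they diverge, publish both with the lipidation data and leave the stage unassigned.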